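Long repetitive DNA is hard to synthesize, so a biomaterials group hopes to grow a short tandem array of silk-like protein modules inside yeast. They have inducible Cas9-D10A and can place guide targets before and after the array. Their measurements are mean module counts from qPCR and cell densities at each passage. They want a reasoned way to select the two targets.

Begin with one nick. It breaks a replication fork, which can restart in an earlier module and copy part of the array again. Opportunities come with replication, so the natural measure is r = (final modules − initial modules) / G, where G sums log2(final density / initial density) over passages.

Now add a nick on the other flank. If the two acted independently, S = r(pair) / [r(left) + r(right)] would equal one. But making a break adds nothing unless repair succeeds. Two strong nicks can give S below one or no expansion, possibly because simultaneous breaks obstruct repair. Conversely, a nearly inactive guide can multiply a strong guide's output.

Maximizing both solo rates therefore need not maximize their joint rate. Measure each guide in the finished silk construct, since position alters strength. Combine a strong target with one giving a third to half its rate, and also try a weak one. Choose by r(pair), because tiny denominators inflate S.

Support comes from few pairs on other arrays, so compare triplicate cultures against single-guide and no-guide controls, and verify the products with long reads.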